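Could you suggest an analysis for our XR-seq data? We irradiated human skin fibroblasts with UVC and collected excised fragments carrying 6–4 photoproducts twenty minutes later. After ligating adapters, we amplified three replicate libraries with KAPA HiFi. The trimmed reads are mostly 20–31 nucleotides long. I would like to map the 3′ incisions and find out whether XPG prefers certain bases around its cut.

Establish that your read ends are cuts before attributing anything to XPG. With KAPA HiFi, a fragment lacking its 3′ adapter can still amplify when the primer binds insert bases resembling the adapter's beginning. The trimmer removes those bases, leaving an end too near the lesion and an apparent preference just downstream.

1. Align with mismatches allowed. Multiply each length's read count by its peak positional dipyrimidine frequency, and set limits where that score falls sharply, probably around 22–30 nucleotides.
2. Retrieve the three genomic bases following each read on its own strand.
3. At each length, divide the proportion matching your adapter's first three bases by the product of their background frequencies.
4. If this ratio is well above one, particularly in short reads, discard matching reads at all lengths. Otherwise, skip the filter. Never extend them, because the real cuts are unknown.
5. If you filter, exclude matching background sites too, then calculate base preferences.

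Filtering costs roughly 1–2% of genuine cuts. Distrust any remaining motif that resembles the adapter. Cytosine deamination cannot serve as a check here, because it does not mark 6–4 photoproducts.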